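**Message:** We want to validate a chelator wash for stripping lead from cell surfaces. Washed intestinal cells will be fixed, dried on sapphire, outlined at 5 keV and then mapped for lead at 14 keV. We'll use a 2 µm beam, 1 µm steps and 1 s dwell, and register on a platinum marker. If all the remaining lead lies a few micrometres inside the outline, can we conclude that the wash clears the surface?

**Reply:** Your evidence would be a gap between an edge recorded earlier and a signal recorded later. Such a gap can open by itself whenever the first observation makes the specimen smaller, because the later signal is then missing from ground that the specimen has vacated.

Your outline scan could do just that. Cells can shrink under those 5 keV conditions even after fixation and drying, probably as a result of radiation dose. Lead still stuck to the surface would move inward, leaving an apparently clean border, and you might approve a wash that doesn't work. The platinum sits on the sapphire, so it would give no warning. That result alone would therefore not validate the wash.

Record the 14 keV lead map first, on unexposed cells, and leave the 5 keV outline until last. Save full spectra, and settle focus and the shortest usable dwell on spare cells. Other laboratories have had mixed results on shrinkage, so measure your cells in photographs taken before and after scanning. Finally, compare the outline with zinc from the lead scan. If the edges differ by more than about 2 µm, lower the dose, or judge the clean border against the zinc edge or the first photograph.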